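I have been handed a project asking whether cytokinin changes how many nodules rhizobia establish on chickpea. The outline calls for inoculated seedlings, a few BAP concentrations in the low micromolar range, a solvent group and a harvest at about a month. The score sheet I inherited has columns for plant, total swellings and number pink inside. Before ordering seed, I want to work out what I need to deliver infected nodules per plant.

The last column cannot answer the question. Around 5 to 10 micromolar BAP, chickpea can form pseudonodules with no rhizobia, and their centres can be pink by three to four weeks. I would be adding false infections to the treated groups, perhaps hiding inhibition or suggesting stimulation. Peripheral bundles and suppression by nitrate are common to both structures, and shape is only a hint. I need to see the cells, even when the centre is pink.

First, I will add uninoculated BAP plants as my negative reference and uninoculated solvent plants to detect contamination. The inoculated solvent group is my positive reference.

At harvest I will count every swelling, embed in 3% agarose and take 100 micrometre vibratome sections through the middle. I will use 0.05% toluidine blue at pH 4.4, timed so that the references are clearly distinguishable.

Large central cells with dark purple contents will mean infected. Several sections containing only smaller cells with unstained interiors will mean uninfected. Wall staining counts for nothing, and decayed material goes down as unscorable.

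If there are too many, I will sample randomly within each plant and multiply its total by its sample's infected fraction. No treatment gets to borrow another's fraction.

Pink in my negative reference would not establish contamination, and I should not call the unidentified pigment leghaemoglobin. To check for rhizobia, I will take about ten pseudonodules from different plants, surface-sterilise them in 1% sodium hypochlorite for five minutes, rinse, crush and plate on rhizobial medium at 28°C, with true nodules alongside. Other bacteria may grow, so what matters is whether isolates nodulate sterile-grown chickpeas without cytokinin.

The evidence for this colouring is slim, and the error rate in inoculated, treated plants is unknown. Recording colour beside each section score will show me mine. My final counts will describe infection, leaving fixation untested.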